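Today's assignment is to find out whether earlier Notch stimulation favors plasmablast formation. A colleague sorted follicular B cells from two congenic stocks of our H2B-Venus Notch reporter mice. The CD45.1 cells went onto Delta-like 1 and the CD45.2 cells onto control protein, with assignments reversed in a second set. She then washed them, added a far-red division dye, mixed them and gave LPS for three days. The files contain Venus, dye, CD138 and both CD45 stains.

Most people would first separate the pretreated cells from the controls and compare their CD138-positive percentages. Before doing that, I want to be sure the label separating them survives differentiation.

It would be unsafe if I had to infer prior exposure from Venus. Among cells that have divided equally often, those with more CD138 are more frequently dim, so I could end up counting pretreated plasmablasts as controls. Even fresh cells can mislead, as around half the marginal zone population has low Venus alongside high Hes1 and seems primed for differentiation.

Here, though, exposure was assigned at the bench and is identified by CD45 allotype. A CD45.1 cell's descendants remain CD45.1 however faint their nuclei become. Venus plays no part in assigning the groups, so I need no reporter-loss controls.

I will go ahead with live singlet gates, split by allotype, and compare CD138-positive percentages within each well, overall and by generation. I will summarize across independent donors and use the reversed set to check for a stock effect.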